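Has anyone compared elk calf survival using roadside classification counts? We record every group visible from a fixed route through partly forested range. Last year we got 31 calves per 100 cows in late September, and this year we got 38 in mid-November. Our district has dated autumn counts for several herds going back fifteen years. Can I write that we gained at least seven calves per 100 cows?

No, "at least" is not justified. In caribou, observed ratios can increase over autumn despite calf losses, possibly because mothers join conspicuous groups later. Whether your elk do likewise needs checking.

Fit ratio = a + b × day + c × year to the district records, with random herd intercepts, separating growth from decline. Your adjusted gain is 7 − b × (difference in day of year). Calculate it at both confidence limits of b, even if b is nonsignificant, and add sampling uncertainty. If the range covers zero, you have not shown an improvement.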